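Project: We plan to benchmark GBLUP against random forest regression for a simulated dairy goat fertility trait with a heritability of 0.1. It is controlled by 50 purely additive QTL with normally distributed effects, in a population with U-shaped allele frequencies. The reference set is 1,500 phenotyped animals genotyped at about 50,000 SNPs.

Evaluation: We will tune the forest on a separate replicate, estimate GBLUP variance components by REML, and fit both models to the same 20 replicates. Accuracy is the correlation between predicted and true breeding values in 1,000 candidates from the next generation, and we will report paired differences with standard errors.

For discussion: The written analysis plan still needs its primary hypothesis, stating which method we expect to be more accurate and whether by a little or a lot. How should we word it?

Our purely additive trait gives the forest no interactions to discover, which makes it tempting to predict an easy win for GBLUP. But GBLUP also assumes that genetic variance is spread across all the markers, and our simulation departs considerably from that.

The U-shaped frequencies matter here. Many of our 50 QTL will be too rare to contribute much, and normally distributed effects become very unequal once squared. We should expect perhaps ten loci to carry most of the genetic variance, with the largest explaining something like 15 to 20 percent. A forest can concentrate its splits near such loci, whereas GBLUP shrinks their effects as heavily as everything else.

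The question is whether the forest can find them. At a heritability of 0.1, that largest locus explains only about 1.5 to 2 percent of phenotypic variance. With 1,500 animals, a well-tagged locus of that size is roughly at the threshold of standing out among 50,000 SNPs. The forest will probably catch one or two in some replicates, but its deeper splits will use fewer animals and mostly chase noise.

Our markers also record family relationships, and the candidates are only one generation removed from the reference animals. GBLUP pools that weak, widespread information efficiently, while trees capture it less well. But how much is that family information worth here? Each record is 90 percent noise and we have only 1,500, so GBLUP will also be quite inaccurate. Capturing even two loci that together hold a third of the genetic variance could compete with everything it pools.

Which side prevails is a finding from simulation experiments, and we could not calculate it from these figures. Forests tend to come out modestly ahead when there are only about 50 QTL, and scarce records and low heritability strengthen that tendency. As QTL are added, forest accuracy falls while GBLUP's barely moves. Support for this is still thin across population structures, so we should let the planned paired comparison confirm or reject it in ours.

We would keep the design and write: "For this sparse additive trait, we expect a small average accuracy advantage for tuned random forest over GBLUP, arising from its ability to focus on the largest QTL, although GBLUP may win in individual replicates."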